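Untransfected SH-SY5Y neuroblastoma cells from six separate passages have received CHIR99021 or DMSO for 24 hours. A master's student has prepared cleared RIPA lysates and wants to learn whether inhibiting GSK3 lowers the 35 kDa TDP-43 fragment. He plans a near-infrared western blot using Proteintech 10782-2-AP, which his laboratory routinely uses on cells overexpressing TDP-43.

**1. Which part of his plan most needs changing?**

He should start with Abcam ab57105. Neither success with overexpressed protein nor an overlapping immunogen shows that the Proteintech antibody can detect the basal fragment. It may reveal only a steady full-length band while the fragment falls unseen by over 50%.

**2. How should he obtain his numbers?**

He should wet-transfer a 4–12% gel to PVDF, apply ab57105 at 1:1,000 overnight at 4°C and detect it with a near-infrared anti-mouse secondary. An overexposed view helps locate the fragment, but each band must be unsaturated in the raw data used to measure it, without spill from its neighbour. After subtracting local background, he reports both bands over the loading control, plus fragment/full-length, all relative to DMSO.

**3. What must he check before trusting them?**

The antibody's advantage is not consistent across laboratories, so he should confirm that his DMSO fragment would still be quantifiable at less than half its intensity, ideally trying both antibodies. If material allows, TDP-43 knockdown can verify the band's identity.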